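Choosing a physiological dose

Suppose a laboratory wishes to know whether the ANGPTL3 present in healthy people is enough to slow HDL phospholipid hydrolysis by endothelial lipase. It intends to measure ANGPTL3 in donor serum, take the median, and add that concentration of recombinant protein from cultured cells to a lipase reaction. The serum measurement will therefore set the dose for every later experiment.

The customary choice is a total ANGPTL3 immunoassay, but here it would set the dose much too high. Cultured cells secrete mostly trimer, the form required to inhibit endothelial lipase in vitro. In healthy serum, the leading form is full-length monomer, which is probably inactive, since mutants unable to trimerise lose most or all inhibition. Matching totals therefore puts far more trimer in the reaction than the serum contains. A denaturing blot gives no warning, because both forms look full length.

1. Collect all samples in the same feeding state.
2. If using banked serum, first compare stored serum with immediately assayed plasma from the same draw, checking recovery of added trimer. The monomer's origin is unknown, and any formed during clotting or storage would make the dose too low. Use fresh plasma if its trimer share is higher.
3. On streptavidin Meso Scale Discovery plates, capture with biotinylated clone 1G12 and detect with ruthenium-labelled 1G12. This is the essential step. A captured monomer has no second epitope to offer, so it gives little signal.
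4. If substituting another clone, spike serum separately with wild-type trimer and monomeric L124A, and fractionate by size. Require both to raise total ANGPTL3, in different peaks, and only wild type to clearly raise the same-antibody signal. Otherwise, correct the reagents before continuing.
5. Read concentrations against verified trimer.
6. Measure ANGPTL3/8 in its own assay, because this complex inhibits the lipase about as well as trimer does.

The resulting dose reflects measured trimer, although heavily cleaved trimers may be missed and the assay has not been validated as a predictor of inhibition in the body. Centre the recombinant dose range on the median trimer concentration, and test ANGPTL3/8 at its own measured concentration.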